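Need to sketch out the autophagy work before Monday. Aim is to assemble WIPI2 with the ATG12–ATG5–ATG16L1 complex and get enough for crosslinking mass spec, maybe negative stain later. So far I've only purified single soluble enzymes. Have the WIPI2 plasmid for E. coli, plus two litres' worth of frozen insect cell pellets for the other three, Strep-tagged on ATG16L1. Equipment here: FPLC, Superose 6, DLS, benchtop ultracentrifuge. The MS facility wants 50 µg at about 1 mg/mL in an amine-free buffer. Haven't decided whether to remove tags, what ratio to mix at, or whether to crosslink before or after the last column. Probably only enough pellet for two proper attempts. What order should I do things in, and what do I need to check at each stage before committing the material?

I'll purify the two parts separately, mix them and crosslink without a further column, since a micromolar interaction may fall apart on the Superose 6. Tags stay on unless they're bulky or dimerising, like GST.

WIPI2 comes first, because it can express poorly in E. coli. I'll confirm it's WIPI2b or WIPI2d, induce overnight at 18 °C, and aim for 0.5 mg of monomer after affinity and gel filtration. If it's insoluble, I'll try an MBP fusion or arrange insect or HEK expression before thawing the main pellets.

Next I'll test a chip of frozen pellet on Strep-Tactin, looking for ATG16L1 near 70 kDa and conjugated ATG12–ATG5 near 50 kDa. Conjugation normally relies on coexpressed ATG7 and ATG10, so that's worth confirming. Then I'll lyse one litre gently in 50 mM HEPES pH 7.5, 300 mM NaCl, 1 mM TCEP and protease inhibitors, with biotin blocker. After clarifying and Strep purification, Superose 6 takes each protein into 20 mM HEPES, 150 mM NaCl and 0.5 mM TCEP. The complex is an elongated dimer, so early elution is fine provided it's clear of the void. I want intact bands, no substantial aggregation by DLS and about 200 µg, keeping everything cold and snap-freezing spare aliquots.

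Before committing, I'll check binding by Strep pull-down against empty beads. WIPI2 runs near the conjugate, so this may need a blot. Then I'll mix about 5 µM ATG16L1 chains with 10 µM WIPI2, roughly 1 mg/mL total, and titrate fresh BS3 at 0.25, 0.5, 1 and 2 mM for 30 minutes at room temperature, quenching with 50 mM Tris. The lowest dose giving a WIPI2-dependent shift without material in the wells gets scaled to 100 µg, once the facility confirms who crosslinks and quenches.

If aggregates appear, I'll run Superose 6 after crosslinking, allowing for losing half. That also suits negative stain, at about 0.02 mg/mL. The second litre stays frozen until the MS results arrive.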